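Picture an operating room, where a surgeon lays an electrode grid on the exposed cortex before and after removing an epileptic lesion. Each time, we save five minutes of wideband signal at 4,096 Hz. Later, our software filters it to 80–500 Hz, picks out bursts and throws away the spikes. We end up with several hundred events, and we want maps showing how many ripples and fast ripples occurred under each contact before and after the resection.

It is tempting to take each burst's frequency from the filtered signal. But a brief oscillation has a broad spectrum, so a strong burst at 68 Hz can trigger detection through even a steep filter. It is a real oscillation, so spike rejection keeps it. Measure it after filtering, or search only from 80 Hz upward, and you will call it a ripple. Normalizing to background won't rescue you. Something like a fifth of your events could be affected, depending on patient and detector.

The essential move, then, is to cut one second of unfiltered signal around each event. Use the filtered version only for timing, through its Hilbert envelope. Apply a Stockwell transform, a sliding Fourier transform whose Gaussian window has a standard deviation of 1/f seconds at frequency f, and read the power at the envelope maximum.

Now search from 60 to 500 Hz. If your mains runs at 60 Hz, handle that noise first. Look higher as well, because peaks beyond 500 Hz suggest sharp artifacts.

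Next, check that the peak stands apart from slower activity. Find the minimum between 40 Hz and the peak, then the nearest local maximum below that trough in frequency. Trough power must be under 0.8 times peak power, and peak power over 0.5 times that lower maximum, throughout the envelope's half-maximum width. Those thresholds rest on little evidence, so calibrate them against events you have inspected.

Then draw three rate maps: gamma below 80 Hz, ripples from 80 to under 250, and fast ripples from 250 to 500. Look for second peaks, since a fast ripple can accompany a ripple.

Finally, plot the peak frequencies. If they pile up or stop abruptly at your floor, lower both search floors as line noise allows. Check borderline events against raw cycle spacing. And keep the gamma map. Those events may mark epileptic tissue, and dropping them is not known to improve localization.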